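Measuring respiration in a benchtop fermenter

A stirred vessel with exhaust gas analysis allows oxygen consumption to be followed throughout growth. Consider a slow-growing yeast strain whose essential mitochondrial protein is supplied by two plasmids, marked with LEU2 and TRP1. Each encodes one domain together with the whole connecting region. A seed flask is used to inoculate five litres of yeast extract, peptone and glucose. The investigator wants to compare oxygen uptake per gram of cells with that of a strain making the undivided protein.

A hasty run could report nearly normal respiration for a strain that is seriously impaired. The connecting region is encoded twice, so recombination can regenerate the undivided gene. Rich broth permits the resulting cells to discard a plasmid and multiply, and the gas analyser averages them with the rest. A single night may suffice.

The essential precaution is unbroken selection for both markers. Use 0.67% yeast nitrogen base, 2% glucose and supplements without leucine and tryptophan for plates, seed flasks and the vessel itself. Any feed must also lack both amino acids. Begin at 30°C, and run the reference strain, carrying both markers, in identical medium.

Schedule each stage as Ts × log2(target OD/starting OD), where Ts is the doubling time under selection. Take measurements during logarithmic growth, and regard unexpected acceleration as a warning.

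Finally, immunoblot cells from every run alongside the reference, detecting both domains, and reject runs containing undivided protein. This check matters because recombinants may retain both markers, and because the frequency of reversion is poorly established.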